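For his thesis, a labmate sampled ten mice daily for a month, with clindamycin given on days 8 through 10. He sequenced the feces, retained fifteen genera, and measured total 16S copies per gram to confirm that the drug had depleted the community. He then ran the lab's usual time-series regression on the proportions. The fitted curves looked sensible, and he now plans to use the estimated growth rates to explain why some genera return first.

Proportions contain no record of community size, although the dynamics depend on it. For load N, exposure u and reference D, the Lotka-Volterra equations give:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u

Fitting proportions fixes N at 1. This appears to endanger only the interactions A, but under large swings it is growth, g, that can stop matching an absolute fit altogether. A remains fairly consistent, and the drug effects B are the most consistent. His explanation therefore leans on the most fragile estimates, and he should do the following.

1. Most importantly, divide the totals by their overall mean and find the variance. Near 1 or beyond, drop the growth interpretation. Well under 1, expect reasonable agreement.
2. Smooth with (p + ε)/(1 + 15ε), starting at ε = 0.001, because smaller values can unsettle forecasts. Multiply by scaled load to get abundances.
3. Among genera that are always present, take the one with the lowest variance of Δlog p/Δt as reference. Re-express drug effects by subtracting that of the genus steadiest during dosing.
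4. Regress daily log-ratio changes on the previous proportions and exposure, and daily log-abundance changes on the previous abundances and exposure. Use ridge, since elastic net may discard different terms in each. Tune separate penalties for g, A and B by leaving out entire mice.
5. Subtract the reference's parameters from the absolute fit, then calculate one correlation between fits per parameter class.
6. Compare held-out forecasts with a prediction of no change. Good forecasts can coexist with unreliable growth rates.

The relative coefficients are differences, so weak effects may have misleading signs, and log-ratios cannot describe true extinction or colonization. The evidence behind this advice is narrow and does not cover variances far above 1, which makes his own comparison valuable. Even matching fits do not prove a biological mechanism.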